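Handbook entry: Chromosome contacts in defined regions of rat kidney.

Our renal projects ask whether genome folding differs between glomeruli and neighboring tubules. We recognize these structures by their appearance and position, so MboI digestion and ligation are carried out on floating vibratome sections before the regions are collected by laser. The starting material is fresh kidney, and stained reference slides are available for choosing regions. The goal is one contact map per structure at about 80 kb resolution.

The most important choice is to cut at 8–10 µm, roughly one nuclear diameter. Sections of 50–100 µm are easier to handle, but expect MboI to digest them poorly even with both faces exposed. Let fixation supply the strength.

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, then quench with glycine. Under 3 h risks tissue too soft to cut, while days in 4% blocks even micrococcal nuclease (MNase).
2. Confirm that MNase gives clear nucleosomal bands. This checks fixation only, because MNase also digests sections too thick for MboI.
3. Cut 8–10 µm sections in ice-cold PBS, starting at 0.5 mm/s and 0.75 mm amplitude. On the first run, include 20, 30 and 50 µm sections. The cutoff rests on mouse liver with one restriction enzyme and one fixation, so kidney needs its own check.
4. Lyse on ice for 20 min in buffer containing 0.2% Tween-20 to begin permeabilization.
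5. Incubate in 1.2% SDS at 65°C for 1 h. Properly fixed thin sections should tolerate this, and the long treatment helps digestion.
6. Treat with 1% Triton X-100 at 37°C for 15 min to sequester the SDS.
7. Digest with MboI overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C. The long incubations favor ligation.
8. Compare undigested, digested and ligated DNA on a gel. Accept a thickness only if digestion gives a shorter smear and ligation restores a sharp high-molecular-weight band.
9. Stain and microdissect about 1,500 nuclear profiles per structure. An 80 kb map needs roughly 750 diploid equivalents, and each sliced nucleus supplies about half of one. Estimate equivalents as DNA mass divided by 6 pg.
10. Sequence shallowly to check quality, aiming for about two thirds or more valid pairs after deduplication, with roughly 80% of those intrachromosomal.

Choose another preparation if the project requires whole nuclei.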